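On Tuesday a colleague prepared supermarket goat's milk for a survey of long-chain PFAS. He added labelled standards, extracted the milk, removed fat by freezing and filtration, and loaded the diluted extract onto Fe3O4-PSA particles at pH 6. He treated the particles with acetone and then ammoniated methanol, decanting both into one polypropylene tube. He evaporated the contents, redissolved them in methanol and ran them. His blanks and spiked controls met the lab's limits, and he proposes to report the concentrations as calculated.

The preparation is sound, and he can report those concentrations.

With this sorbent, a reviewer should ask where the acetone went. It removes most long-chain PFAS from the loaded particles without help from a base. When it is discarded as a fat wash, or set aside for another assay, the ammoniated methanol that follows probably contains only a small remainder and can give a falsely low result.

In this case both solvents went into the same tube, and the whole of that tube was concentrated for analysis. Whatever the acetone released was therefore measured, together with anything that came off afterwards. How the compounds divided between the two solvents has no bearing on the answer. He also removed the fat before loading, so he had no wash to throw away.

He should quantify against the labelled standards as usual and give the blank results, spike recoveries and quantification limits with his figures. There is no reason to repeat the extraction, analyse the solvents separately or apply an additional correction.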